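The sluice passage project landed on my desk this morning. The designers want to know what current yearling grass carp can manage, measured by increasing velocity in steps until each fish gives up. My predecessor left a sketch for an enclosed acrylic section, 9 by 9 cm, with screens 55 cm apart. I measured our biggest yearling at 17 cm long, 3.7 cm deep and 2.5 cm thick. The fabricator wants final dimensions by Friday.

I can guess where the sketch came from. Treating the body as an ellipse gives A = π × 3.7 × 2.5 / 4, about 7.3 cm², and dividing by 81 cm² gives 9% blockage, just inside the familiar 10%.

That is too tight for a design figure. I should expect speeds a fifth to a quarter below those in a roomy section. The fish meets patches of water well above inlet speed, and it tends to beat faster instead of sweeping wider, even when the walls are well beyond its tail.

The textbook adjustment will not rescue me. With length L, thickness T and fractional blockage b, the factor 1 + 0.4(L/T)b^1.5 comes to 1.07. That buys back only around a fifth of what I would lose, so the fix belongs in the drawing.

1. I take A from the biggest fish, so that all the others have more room.
2. I choose b = 0.02, because the designers will use the speed directly.
3. I calculate the inside width as √(7.3/0.02) = 19.1 cm and round up to 20 cm. Should pump capacity rule that out, my ceiling is b = 0.05, which rounds up to 13 cm.
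4. I space the screens at least 4 × 17 = 68 cm apart. The sketch allows little over three lengths, too few for bursting and dropping back.
5. I validate any reduced version against a section near 2%. Each gets its own calibration, with fish of matching size, the same increments and one definition of fatigue. Agreement with another small flume would prove nothing.
6. I record from overhead and look for a plateau in tail amplitude with rising frequency, along with wide variation between individuals. Fish that keep darting and falling back may need more width, while fish that hardly shift position may need more length.

I will tell the designers that the guidance covers few fish sizes, that 5% is an unverified margin, and that even 2% is not proven free of wall effects. The order will be for 20 by 20 by 70 cm.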